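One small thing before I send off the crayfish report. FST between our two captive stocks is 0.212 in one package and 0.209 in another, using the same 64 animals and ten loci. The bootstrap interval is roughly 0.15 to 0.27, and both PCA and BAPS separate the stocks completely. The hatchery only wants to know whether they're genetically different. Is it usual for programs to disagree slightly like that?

Yes, that's entirely usual. Packages use slightly different FST estimators, and differ in how they combine loci and handle missing genotypes. A gap of 0.003 is negligible beside an interval of 0.15 to 0.27, so there's no need to track it down.

Report one value, preferably from the package that gave you the interval, and name the package, version and estimator in the methods.

For the hatchery, you could write: "The two stocks are clearly genetically different (FST = 0.21, bootstrap interval approximately 0.15 to 0.27), and two further analyses separated them completely." With that, the report is ready to send.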